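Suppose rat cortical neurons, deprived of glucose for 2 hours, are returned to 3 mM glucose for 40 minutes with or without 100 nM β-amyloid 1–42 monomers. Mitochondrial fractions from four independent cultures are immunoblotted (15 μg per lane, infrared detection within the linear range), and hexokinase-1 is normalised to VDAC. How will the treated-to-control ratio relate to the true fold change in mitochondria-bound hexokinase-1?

Normalising a mitochondrial fraction to VDAC relies on the reference staying constant per mitochondrion, and on the measured protein in the pellet being mitochondria-bound. Both assumptions can be weighed for neurons.

A treatment-induced change in VDAC would shift the ratio without any change in binding. However, VDAC is an abundant integral membrane protein that turns over in days. A spurious 1.5-fold increase would require a third of it to disappear within 40 minutes, which is implausible with 100 nM monomeric Aβ. Both groups also share the preceding glucose deprivation.

Differential centrifugation was worked out largely on liver, which yields fairly clean mitochondria. Neurons also yield resealed neurites and terminals, which sediment with mitochondria and carry some cytosol. Trapped soluble hexokinase-1 would pull the ratio towards one. However, most neuronal hexokinase-1 is already mitochondrial, and only part of the smaller soluble pool would be trapped. Even if an unchanging contaminant supplied a tenth of the control signal, as a rough allowance, a true 1.5-fold rise would read as 1.45. The enzyme's association with mitochondria also survives ordinary cold, low-salt isolation well, so major loss during preparation is unlikely.

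With detection in the linear range and both groups processed alike, antibody response and mitochondrial recovery cancel. The treated-to-control ratio should therefore approximate the true fold change in bound hexokinase-1 per unit of mitochondria, with at most slight compression towards one.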